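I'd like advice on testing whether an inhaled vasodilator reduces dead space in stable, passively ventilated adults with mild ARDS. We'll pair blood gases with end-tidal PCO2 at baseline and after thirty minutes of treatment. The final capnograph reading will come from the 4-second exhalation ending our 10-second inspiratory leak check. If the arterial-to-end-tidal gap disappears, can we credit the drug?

Your two measurements have different histories, since one follows steady cycling and the other a standstill. Wherever a discrepancy depends on settling time, that difference can imitate a treatment effect.

Your leak check probably allows alveolar gas to mix and approach venous PCO2, and slow units to empty. An inert drug could therefore appear to abolish dead space, so you couldn't credit yours.

The baseline gap is not a fixed dilution. A 10-second hold and a 4-second expiration close it by themselves, on average, even in non-severe ARDS. That breath reads about 1–2 mm Hg above arterial (SD about 3), though the evidence is sparse. At both time points, take the blood and the end-tidal value during undisturbed ventilation at identical settings, and do the leak check afterwards.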